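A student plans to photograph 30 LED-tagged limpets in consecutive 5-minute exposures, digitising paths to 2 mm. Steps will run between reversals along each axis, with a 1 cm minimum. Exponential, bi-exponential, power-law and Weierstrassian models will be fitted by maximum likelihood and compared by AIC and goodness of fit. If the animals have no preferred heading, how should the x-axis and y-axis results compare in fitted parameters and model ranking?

The 1 cm minimum deserves a look, because short steps are usually numerous and help to distinguish these models. Moving the cutoff can shift the fitted parameters and sometimes reorder closely matched models. To create a difference between x and y, however, it would have to remove different parts of the two distributions. With no preferred heading, movement projected onto either axis has the same step-length distribution, and the same cutoff removes the same expected share from each. It is also five times the digitising resolution, so it excludes most spurious reversals caused by jitter. The cutoff therefore does not affect this comparison.

The two axes should give the same results within sampling error. Exponential rates, bi-exponential rates and weights, power-law exponents and Weierstrassian scaling parameters should all be similar, with each model fitted to steps of at least 1 cm. Parameters of the more flexible models will be less tightly estimated, so their numerical agreement may be looser.

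The model ranking and goodness of fit should also agree. A model that wins clearly on x should win on y, although models within about two AIC units may swap places by chance. Raw AIC values need not match, since the axes will yield different sets of steps, so it is the AIC differences within each axis that should be compared. Symmetry does not predict which model will win, only that both axes should favour the same one.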